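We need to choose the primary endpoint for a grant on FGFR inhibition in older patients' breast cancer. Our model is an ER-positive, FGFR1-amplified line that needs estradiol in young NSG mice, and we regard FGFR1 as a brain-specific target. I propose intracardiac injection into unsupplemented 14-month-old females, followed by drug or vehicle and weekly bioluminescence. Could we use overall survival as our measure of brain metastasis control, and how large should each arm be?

Survival would measure brain control only if brain disease determined when the mice reached their endpoints. At this age, you should anticipate extracranial metastases in most or all controls. The estradiol requirement you know from young mice may not carry over, because aged hosts can support growth in both compartments, even after ovariectomy. FGFR1 dependence can also extend to the body in old animals. Longer survival could therefore reflect a systemic benefit.

Make brain lesion burden at a fixed time your primary endpoint, and measure extracranial burden as a separate outcome. Image head and body individually, requiring a sustained rise over a tumor-free animal's background. Confirm with blinded counts of parenchymal lesions in spaced sections and with organs examined ex vivo. Define humane endpoints for systemic disease and report every early removal by arm, since unequal losses can bias the brain comparison.

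Put an aged pilot first in the grant. It should find a collection time, probably several months out, when brain lesions are measurable and body burden remains acceptable. Test the inhibitor's tolerability there too, because toxicity can end an aged study prematurely. Current expectations derive mainly from a single line, so measure your own rates.

For enrollment, use N = k/(s × p), with k affected survivors, survival s and incidence p among survivors. Budget on losing around a third to age alone. Assuming s = 0.65 and p = 0.8, ten affected controls require 20 mice on average, or 25 for 90% assurance. Then run a power calculation for the drug effect you want to detect.

Before claiming brain specificity, test FGFR1 knockdown in young ovariectomized mice with and without estradiol and in aged mice with and without ovaries. Avoid claiming complete estrogen independence, as non-ovarian sources persist and the reason aging permits this growth is unknown.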